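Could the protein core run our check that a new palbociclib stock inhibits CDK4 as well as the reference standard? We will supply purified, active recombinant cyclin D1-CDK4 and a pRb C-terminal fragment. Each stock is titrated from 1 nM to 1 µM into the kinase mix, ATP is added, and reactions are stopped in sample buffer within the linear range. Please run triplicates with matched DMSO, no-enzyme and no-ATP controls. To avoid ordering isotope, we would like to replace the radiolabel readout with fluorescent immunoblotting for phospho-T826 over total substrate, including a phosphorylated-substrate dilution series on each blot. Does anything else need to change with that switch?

With radiolabel you would count phosphate transferred anywhere on the pRb fragment, whereas the blot registers antibody bound at one phosphorylated threonine. For that signal to tell you whether two stocks are equally potent, CDK4 has to be what phosphorylates T826, the fluorescence has to follow the amount of product, and any peculiarity of the site has to affect both stocks alike.

The first connection is well supported. T826 is a cyclin D1-CDK4 site in the pRb C-terminus, and your purified mix leaves little room for the other kinases and phosphatases that would complicate a lysate. If the antibody binds unphosphorylated fragment, or the substrate arrives with some phosphate already on it, the no-ATP and no-enzyme lanes will show that background.

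The second is where a switch to blotting could most easily go wrong. A reaction stopped in its linear range can still give a nonlinear blot, because transfer and antibody binding have their own limits, and that would distort the inhibition curve. But you have put a phosphorylated-substrate dilution series on every blot, which shows the usable range under the same conditions as the samples. Dividing by total substrate handles loading differences, and matched DMSO keeps solvent from passing as inhibition.

As for following only one site, T826 need not accumulate at the same rate as total phosphate, so your IC50 could differ somewhat from a radiolabel value. It will also depend on the ATP concentration, since palbociclib competes with ATP. Those things would matter if you were trying to match a number obtained elsewhere. Here the reference standard is titrated into the same kinase mix and read with the same antibody, so both curves share those influences, and a weaker stock should still shift to the right. Your range of 1 nM to 1 µM is a sensible span for an inhibitor with nanomolar potency.

Nothing else needs to change. The core can run the triplicates as you describe with the phospho-T826 readout, and there is no need to order isotope.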